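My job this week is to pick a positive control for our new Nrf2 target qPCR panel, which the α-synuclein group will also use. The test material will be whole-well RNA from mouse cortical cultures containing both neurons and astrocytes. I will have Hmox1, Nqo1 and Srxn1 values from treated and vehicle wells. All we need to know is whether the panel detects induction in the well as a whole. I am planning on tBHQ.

When would tBHQ let me down? It would if I were asking whether Nrf2 can lower over-expressed α-synuclein inside cortical neurons. They repress Nrf2, and even with that repression lifted by trichostatin A, 10 µM tBHQ leaves the protein without a detectable fall. For that question I would follow trichostatin A with CDDO-TFEA, and check the target genes in cultures free of astrocytes.

My wells contain astrocytes, though, and I only need a response from somewhere in the well. Astrocytes induce Nrf2 targets with tBHQ whether or not their neighbours respond, and their RNA will be in my lysate. That is all a positive control for this panel has to supply. Pretreatment and a different activator would be extra work for no gain.

So I will treat matched wells with tBHQ or vehicle, normalise to stable reference genes, and calculate fold changes, with the usual no-template and no-reverse-transcriptase controls. I will describe the result as induction in mixed culture, without assigning it to neurons. I am keeping tBHQ.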